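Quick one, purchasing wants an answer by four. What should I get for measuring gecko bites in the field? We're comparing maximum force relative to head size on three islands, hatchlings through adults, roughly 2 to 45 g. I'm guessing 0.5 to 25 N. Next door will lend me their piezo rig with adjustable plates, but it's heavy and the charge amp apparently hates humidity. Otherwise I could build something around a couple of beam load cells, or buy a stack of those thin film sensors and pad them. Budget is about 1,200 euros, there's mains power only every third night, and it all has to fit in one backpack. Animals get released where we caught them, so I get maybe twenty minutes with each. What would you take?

I'd take the beam load cells, a 10 N for the small animals and a 50 N for the rest. They run on batteries, and you can check them anywhere with weights. Order two of each with overload stops, a bridge amplifier and logger sampling at 500 Hz or more, two power banks, calipers, a pocket balance, a thermocouple thermometer and a dry box with silica gel. With basic cells, that should fit your budget. Avoid the common HX711 boards, which are slow enough to miss brief peaks.

The piezo is the better choice only if you can't build and test before leaving, in which case seal the amp in with desiccant and check its battery options. Skip the films, because their readings depend too much on contact area and padding, especially at hatchling forces.

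Have thin, stiff steel plates made with adjustable spacing and a bite stop. Set these for each animal to give the same gape angle, around 20 to 30 degrees, and the same relative position along the jaw, or size will be confounded with leverage. Cover the tips with thin leather and count that in the spacing. Calibrate at the bite point daily, and check that both cells agree where their ranges overlap, since a mismatch would distort your scaling slope.

Twenty minutes is enough for three to five bites with a minute's rest between them, keeping the strongest. Take body temperature first, since a warmer island could otherwise look like a stronger population. Leave head length, width and depth, snout to vent length, mass and sex until afterwards, so they don't tire before biting. A paint dot at release will stop you measuring the same gecko twice.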